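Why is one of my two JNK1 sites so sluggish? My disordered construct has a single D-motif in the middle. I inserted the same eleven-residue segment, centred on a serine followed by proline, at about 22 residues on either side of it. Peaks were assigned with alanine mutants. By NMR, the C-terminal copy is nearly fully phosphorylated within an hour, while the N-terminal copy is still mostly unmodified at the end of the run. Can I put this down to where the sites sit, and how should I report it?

Yes, position is the reasonable explanation.

A positional reading goes wrong when sites differ in sequence as well as location. Among JNK1 sites about 13 to 43 residues downstream of the D-motif, order mostly reflects flanks and the advantage of serine over threonine. A near serine beating a far threonine would therefore tell you little about placement.

You used the same segment twice, so neither the acceptor nor its immediate flanks can account for the gap. Your copies lie on opposite sides of the motif, and upstream sites are expected to be strongly suppressed, probably because the chain must double back into the active site. You can proceed with an ordinary kinetic comparison.

1. Convert the assigned peak intensities to fractional occupancy at each time.

2. Fit the downstream copy to p(t) = 1 − exp(−kt), and inspect the residuals.

3. Fit the upstream copy if it rises enough to define a rate. Otherwise give its final occupancy and an upper bound on k. Do not rescale its last point to 100%, as it has not finished.

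4. Report r = k_fast/k_slow, or a lower bound on r, along with the spread between replicates.

5. Look for lags, and use your alanine mutants to see whether removing one copy changes the other's rate. If the sites are independent and both fits hold, a fraction r/(1 + r) of molecules is modified downstream first.

6. For a practical measure of separation, quote upstream occupancy when the downstream copy reaches 90%, which is 1 − 0.1^(1/r).

Describe the result as an effect of orientation in this construct. The general pattern is based mainly on one scaffold, and findings vary between labs, so confirm it with a fresh preparation and check that the kinase stays active throughout the run.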